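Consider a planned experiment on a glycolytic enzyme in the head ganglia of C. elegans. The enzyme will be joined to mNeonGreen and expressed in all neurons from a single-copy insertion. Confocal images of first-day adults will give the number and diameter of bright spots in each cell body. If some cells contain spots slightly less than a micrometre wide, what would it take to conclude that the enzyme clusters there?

The microscope records the position of the fluorophore. A spot can therefore arise because the enzyme gathers and brings the tag along, or because the tag gathers and brings the enzyme. Reading spots directly as enzyme clusters assumes that the second route is closed.

Here it is open. Although monomeric in vitro, mNeonGreen alone forms foci of about this size in some worm neuronal cell bodies. They are strongest with multicopy expression but remain at one copy, so the insertion cannot exclude them. They need no partner, so changing terminus cannot be counted on either. The procedure follows from separating the two routes.

1. Remove the enzyme and keep the tag. Express mNeonGreen alone with the same promoter and expression level, and image the same neurons at the same age. Survey many cells, since only some have foci. Similar foci make the fusion's spots suspect, but cannot disprove them, because both routes could operate together.

2. Keep the enzyme and change the tag. This step carries the most weight, and is needed even if the first control looks diffuse. Rebuild at similar expression with monomeric EYFP, confirming A206K. It stays diffuse on its own in these neurons even when overexpressed. Spots that persist do not depend on mNeonGreen. The contrast between the tags was established without partner proteins, so this step also checks how it applies to this fusion.

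3. If the spots vanish, remove the tag altogether. Acid quenches EYFP, so disappearance could mean either an artefact or a genuine acidic compartment. Stain the untagged enzyme with an antibody. Matching spots support a real location, whereas diffuse staining points to the tag.

It follows that a new construct should begin with monomeric EYFP. Conclude that the enzyme clusters only when the spots appear with that tag or by staining the untagged enzyme.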